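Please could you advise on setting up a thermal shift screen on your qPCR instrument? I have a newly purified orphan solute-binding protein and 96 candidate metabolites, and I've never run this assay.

Run a small pilot first, trying 2 to 10 µM protein with 5× SYPRO Orange to find a clean melt.

- Use 20 µL wells in HEPES and 150 mM NaCl, with metabolites at 1 mM. Neutralize acidic stocks and match any DMSO.
- Seal, spin, and ramp from 25 to 95 °C at 1 °C per minute. Use roughly 470 nm excitation and 570 nm emission, with passive reference off.
- Screen in duplicate across plates, each including several ligand-free and protein-free wells.
- Retest shifts above about 2 °C as a concentration series, then confirm by ITC.

These proteins often copurify with ligand, so if you see two transitions or no hits, unfold, refold and rescreen. If the starting fluorescence is high, try gel filtration or dye-free nanoDSF.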